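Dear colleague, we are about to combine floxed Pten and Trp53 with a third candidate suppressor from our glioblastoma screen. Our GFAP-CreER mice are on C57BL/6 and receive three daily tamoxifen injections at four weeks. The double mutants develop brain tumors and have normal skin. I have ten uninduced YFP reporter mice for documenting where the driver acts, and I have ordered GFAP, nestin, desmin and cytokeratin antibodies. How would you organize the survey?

The most valuable change is to add CD31 and search the vessels deliberately. Your panel cannot identify endothelium, and labeled cells along vessels pass easily for astrocyte endfeet or Schwann cells. GFAP-CreER can recombine in a small fraction of skin endothelial cells. These can stay quiet after Pten/Trp53 deletion yet give angiosarcoma in nearly every mouse when Ptpn12 is also lost, so your double mutants' normal skin does not clear the new cross.

1. Give some reporter mice your exact tamoxifen schedule, and leave the rest uninduced to reveal leakiness.
2. Collect brain and the other organs, including mediastinum and skin from the head, extremities and perianal region. Section them even if they look negative.
3. Run CD31 beside your planned markers throughout, beginning with skin. Add PROX1 to recognize lymphatics.
4. Choose vessels with the YFP channel hidden, then check their lining for reporter. Confocal stacks and nuclear ERG help exclude adjoining glia and pericytes.
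5. At each site, divide double-positive cells by endothelial cells scored. If none of N is labeled, the 95% upper limit is roughly 3/N, so you need about 3,000 to exclude 0.1%. Sample several sections and mice, since labeling may cluster.
6. If you find labeling, co-stain CD31 with Cre to test for current expression. Examine the aging cohort for dark skin lesions, which could require euthanasia before gliomas arise.

Should vascular tumors appear, obtain histology, stain for CD31 and PROX1, and confirm recombined alleles by PCR. A malignant CD31-positive, PROX1-negative mass supports angiosarcoma. Test its origin by deleting the same genes with Tie2-CreER, allowing for tumors at more sites.

The evidence is limited to one line on a mainly FVB background, so rely on your own counts. Labeling would establish a risk, but would not tell you whether your third gene permits these tumors.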